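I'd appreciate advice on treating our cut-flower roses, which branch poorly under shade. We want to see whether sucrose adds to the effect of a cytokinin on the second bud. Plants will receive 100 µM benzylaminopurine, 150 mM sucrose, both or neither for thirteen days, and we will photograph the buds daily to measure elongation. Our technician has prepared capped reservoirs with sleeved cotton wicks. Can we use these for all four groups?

Yes, use the wicks throughout. What decides this is the strongest sugar solution in the design. Once sugar reaches about 300 mM, it can crystallize on even a sleeved wick and shortchange the plant, and you would then feed through the cut central stalk of a leaf. Yours is 150 mM, under the 200 mM working limit, and the hormone adds a negligible amount of solute.

Make a 0.5 mm hole through each stem roughly 5 mm beneath the second node, pull the cotton through, and connect the reservoir. Both sugar treatments need 51.3 g of sucrose per liter. Put 150 mM mannitol in the other two solutions so that all groups share the same wound and nearly the same osmolarity, and match any solvent used for the hormone. Replenish the reservoirs during your photography rounds and look over the cotton as routine upkeep.

Then compare elongation with both compounds against elongation with cytokinin alone. The cytokinin-only group also tells you whether the buds are able to respond. Record the light level under your shade, since your conclusion will apply to that condition.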